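**Interpreting an absent signal**

A flat injury marker invites the conclusion that a compound is harmless. In kidney tubule chips, however, cells can die without any rise of the marker KIM-1 in the outflow, even when a positive control raises it. The marker must be both made and shed, and some compounds possibly suppress shedding.

Similarly, an enzyme's failure to cut a heparin fragment is often blamed on a blocking sulfate on the end sugar. Many fragments lacking that sulfate also survive, even while a standard digests completely. Some probably lack a neighbouring sulfate that the enzyme prefers.

Both tests carry a second requirement, and a control that happens to meet it gives no warning about samples that do not.

**Worked case**

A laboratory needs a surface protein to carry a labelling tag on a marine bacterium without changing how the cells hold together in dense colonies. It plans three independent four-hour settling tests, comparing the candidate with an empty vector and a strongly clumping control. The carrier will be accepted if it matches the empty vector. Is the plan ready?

Unwanted cohesion is the counterpart of kidney injury, and building a sinkable clump from scattered cells is the counterpart of shedding. The clumping control, like the digestible standard, proves only that favourable cases register. The plan could thus approve a sticky carrier for use in crowded colonies. Adding a biofilm stain would not help, since that requires attachment to a surface.

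A protein can leave both assays unchanged and still make packed cells harder to part, so the plan needs a measurement of pellet dispersal. Cultures at OD600 0.5 are centrifuged in 5 mL portions at about 3,200 × g for five minutes. The undisturbed pellets are rolled in their supernatant at 33 rpm, and OD at the top is followed for two hours. The carrier passes only if display is confirmed and the confidence interval for the difference in curve area lies within a preset margin.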